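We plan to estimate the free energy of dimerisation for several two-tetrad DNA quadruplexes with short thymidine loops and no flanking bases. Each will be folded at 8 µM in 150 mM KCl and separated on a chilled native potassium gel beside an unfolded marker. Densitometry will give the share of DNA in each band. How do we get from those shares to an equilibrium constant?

Let C be the total strand concentration and f the fraction of strands in dimers. Then [D] = fC/2 and [M] = (1 − f)C, so Kd = 2C(1 − f)²/f. For association, ΔG° = RT ln(Kd/1 M).

It is tempting to take the slow band's share as f. However, mobility depends on fold as well as size, and some monomer-forming DNAs of this family run just behind the unfolded marker, where multimers also run. Counting them inflates f and makes Kd too small.

We therefore need a signal that separates the two states. After transfer into D2O, two-tetrad monomers lose every imino NMR peak at once, while multimers retain several overnight. A small surviving fraction suggests both are present. Because dilution favours separate strands, monomer peaks also gain relative intensity when DNA is diluted tenfold. A separate tenfold cut in potassium usually shifts the balance further.

It follows that f measured at 400 µM cannot be paired with C = 8 µM. Obtain f from assigned peak areas per proton in ordinary water at 150 mM KCl, use that sample's own C, and calculate ΔG° only where a concentration series fits a dimer model.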